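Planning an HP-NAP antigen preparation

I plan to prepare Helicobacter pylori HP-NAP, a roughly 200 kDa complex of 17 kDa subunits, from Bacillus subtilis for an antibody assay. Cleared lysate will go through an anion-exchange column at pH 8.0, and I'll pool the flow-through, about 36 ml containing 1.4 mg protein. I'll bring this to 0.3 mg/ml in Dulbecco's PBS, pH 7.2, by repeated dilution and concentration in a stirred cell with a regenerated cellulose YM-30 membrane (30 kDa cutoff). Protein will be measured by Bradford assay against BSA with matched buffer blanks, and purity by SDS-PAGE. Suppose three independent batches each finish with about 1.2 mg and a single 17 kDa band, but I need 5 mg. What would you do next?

Your recovery through buffer exchange is about 86%, so there is little to gain there. A 30 kDa membrane could pass free 17 kDa subunits, but the assembled complex is far above the cutoff, and losing only 0.2 mg argues against substantial dissociation. Even perfect recovery would give just 1.4 mg per batch.

The main risk in scaling up is that a flow-through purification relies on the resin retaining the contaminants. Loading several times more lysate onto the same column could let them break through. Your single band shows that the present load works, so keep that ratio of lysate to resin.

I would simply make more by the same method. If you still have all three batches, you hold about 3.6 mg, and two more would bring you to roughly 6 mg. For a single fresh lot, scale culture and resin about fivefold, keeping the pH and ionic strength unchanged. Expect roughly 180 ml of flow-through and 6 mg of final protein, or 20 ml at 0.3 mg/ml. Check fractions by SDS-PAGE before pooling, then aliquot the pooled material so that the whole antibody assay uses one lot.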